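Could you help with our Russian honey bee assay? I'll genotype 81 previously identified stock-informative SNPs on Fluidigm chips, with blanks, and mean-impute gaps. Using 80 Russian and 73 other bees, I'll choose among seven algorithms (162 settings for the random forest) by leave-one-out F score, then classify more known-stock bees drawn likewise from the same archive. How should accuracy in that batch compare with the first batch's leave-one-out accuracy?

Accuracy in the second batch should be about the same as your leave-one-out figure, probably within a few percentage points either way.

Choosing the best of so many models on the same 153 bees could flatter the winner, but that becomes serious when the signal is weak and the candidates make largely independent errors. Your 81 SNPs were already identified as informative about stock, so most sensible classifiers should find the same separation. The 162 forest settings are also close relatives that will get nearly the same bees right and wrong. The winner might gain two or three borderline bees by luck, which is roughly one or two points.

That is no larger than ordinary sampling noise. For example, at 93% accuracy, a batch of 100 bees has a standard error of about 2.5 points. Your classes are nearly balanced, so selecting on F score should track accuracy well, and the new bees come from the same population. Fix the chosen model and imputation means, then run the second batch as planned.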